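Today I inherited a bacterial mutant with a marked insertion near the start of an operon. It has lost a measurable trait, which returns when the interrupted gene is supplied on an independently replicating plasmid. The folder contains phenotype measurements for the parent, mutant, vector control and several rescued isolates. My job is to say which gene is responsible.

I would be assuming that the rescued isolates regained just one gene, and nobody has measured that. If the insertion silences its downstream neighbours, recombination with the cloned copy could revive them, either by inserting the plasmid's promoter or by repairing the locus. The vector control lacks the necessary homology, and all the isolates could have changed alike. How often this occurs is unknown, and the mechanism is inferred, so I should look directly.

My priority is to repeat the phenotype assay on all four strain types, measuring downstream RNA or protein in those same cultures. Then I will examine the rescued isolates by PCR, using chromosomal primers beyond the cloned segment for repair and a vector-chromosome pair for integration. Retained resistance cannot replace this.

Rescue with the neighbours still off would show that the supplied gene suffices. With them back on, I could implicate only the operon, although the gene might still contribute. I would then give the mutant just the downstream genes, confirm their expression, and see whether the trait returns.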